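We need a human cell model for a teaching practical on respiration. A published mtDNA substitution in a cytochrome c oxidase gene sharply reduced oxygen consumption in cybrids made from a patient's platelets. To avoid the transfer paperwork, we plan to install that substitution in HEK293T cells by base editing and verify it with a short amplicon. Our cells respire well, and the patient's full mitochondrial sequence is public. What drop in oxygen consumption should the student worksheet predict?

Those cybrids received the patient's entire mitochondrial genome, whereas your edit transfers one position from it. The published defect could require another variant in that genome, which your amplicon would miss.

Flies show how complete this dependence can be. Their CoI T300I mutation is temperature-lethal with an otherwise harmless leucine at CoIII residue 109, but the usual proline rescues it. Normal respiration in your starting cells therefore does not establish their suitability. How often such interactions occur is unknown, so test yours directly.

Leave the prediction blank and sequence your culture's whole mtDNA coding region. Compare it with the patient's, including variants labeled benign. If they differ, edit the closest matching line available, or do the paperwork and obtain the original cybrids. Confirm the substitution, the surrounding haplotype and a mutation load matching the published cells. Then pilot oxygen consumption against unedited cells of the same line, and write the worksheet from that measurement. To attribute any difference between lines to mtDNA, compare the haplotypes in one nuclear host, since nuclear modifiers are also possible.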